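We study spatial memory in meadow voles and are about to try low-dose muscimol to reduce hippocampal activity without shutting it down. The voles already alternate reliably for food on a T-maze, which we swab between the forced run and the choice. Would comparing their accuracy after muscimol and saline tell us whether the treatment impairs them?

It could miss the impairment, because voles might compensate by recognizing each arm's look or texture, which swabbing preserves. Test a rotated version too, after at least four drug-free practice sessions. Using a symmetrical cross, turn the maze unpredictably by 90° or 180°, either way, between sample and choice. Always start from the room's south, block north, and reward the location opposite the sample. Arm cues then become unreliable. Match delays and handling across versions, and check that saline performance stays well above chance, since this approach comes from rats.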